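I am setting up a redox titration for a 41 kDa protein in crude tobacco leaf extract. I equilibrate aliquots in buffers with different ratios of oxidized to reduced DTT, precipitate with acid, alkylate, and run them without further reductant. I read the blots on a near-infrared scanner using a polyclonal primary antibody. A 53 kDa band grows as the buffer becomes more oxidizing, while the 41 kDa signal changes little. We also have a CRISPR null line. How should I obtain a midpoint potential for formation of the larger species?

Find out what the 53 kDa signal is before fitting it. The Rubisco large subunit (RbcL) runs there and is extremely abundant in your extract. Its nonspecific antibody signal can be greater when it is unreduced. Because your series varies reducing power, background could change along it and resemble a titration curve. A smooth fit would not identify the protein.

1. Stain a membrane for total protein and align that image with the antibody channel. If the 53 kDa signal follows the position and contour of RbcL, provisionally call it background.
2. Take the null line through the same buffers, especially the most oxidizing ones. Match the loading, membrane and scan settings to the wild type. This is the decisive control, because a signal that rises in the null cannot be your protein. A null tested only with reductant would miss the problem.
3. Probe duplicate oxidized lanes with secondary antibody alone and with preimmune serum to help locate the source. Blank lanes here do not clear your primary antibody.
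4. Quantify the monomer throughout the series. Conversion into a complex should consume it. Its near constancy favors background, although transfer and detection can differ between forms.
5. If the wild type has clearly more upper signal than the null, deplete Rubisco and repeat the comparison. A real complex could share that position.
6. Examine the monomer at higher resolution. A slightly faster form that appears on oxidation and collapses on reduction may carry an internal disulfide. Confirm it with a variant lacking the cysteines.
7. Fit only verified forms. For an internal disulfide, plot oxidized/(oxidized + reduced) against buffer potential and fit the two-electron Nernst equation.

Evidence for the RbcL effect is slim and does not establish its size with your scanner or with DTT. The null series will show how much it matters here. Until then, assign no potential to the upper band.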